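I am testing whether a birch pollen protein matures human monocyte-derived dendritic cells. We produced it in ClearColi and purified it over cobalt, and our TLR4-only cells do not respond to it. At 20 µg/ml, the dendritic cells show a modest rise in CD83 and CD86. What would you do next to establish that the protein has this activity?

Clean it with polymyxin B resin, because bacterial stimulants that bypass TLR4 could explain that rise. Mix 200 µl of washed resin per milligram for 8 hours at room temperature, trying a little first since the recipe is provisional. Remeasure the protein, then titrate it against equally concentrated untreated material on THP-1 reporters with added TLR4, MD2 and CD14. Without those additions, even lipopeptide-sensitive cells may respond weakly. Once 20 µg/ml reads like buffer, repeat your dendritic cell experiment beside an identically processed empty-vector preparation.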